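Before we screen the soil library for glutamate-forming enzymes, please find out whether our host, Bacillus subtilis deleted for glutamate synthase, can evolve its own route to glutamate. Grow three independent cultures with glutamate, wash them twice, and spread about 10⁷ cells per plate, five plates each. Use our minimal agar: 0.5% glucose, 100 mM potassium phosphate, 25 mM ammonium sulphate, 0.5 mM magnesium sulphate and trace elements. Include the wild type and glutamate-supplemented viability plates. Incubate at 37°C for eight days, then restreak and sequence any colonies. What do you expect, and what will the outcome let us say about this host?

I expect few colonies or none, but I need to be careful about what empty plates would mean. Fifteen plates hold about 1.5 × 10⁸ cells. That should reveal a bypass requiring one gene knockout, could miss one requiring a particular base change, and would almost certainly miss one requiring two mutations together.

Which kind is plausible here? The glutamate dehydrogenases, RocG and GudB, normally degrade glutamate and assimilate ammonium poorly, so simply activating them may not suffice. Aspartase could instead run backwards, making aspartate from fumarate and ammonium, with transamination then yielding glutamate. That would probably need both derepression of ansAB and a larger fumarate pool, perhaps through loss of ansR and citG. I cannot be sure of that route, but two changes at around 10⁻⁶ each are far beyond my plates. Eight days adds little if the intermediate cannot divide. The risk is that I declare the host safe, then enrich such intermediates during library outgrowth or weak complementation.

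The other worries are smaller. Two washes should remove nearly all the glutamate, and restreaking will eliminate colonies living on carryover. The ammonium level deserves a second look, though, because both routes I have named use it poorly. Would a mutant that had switched one on have enough substrate to form a colony? The recipe supplies 50 mM, which is generous for glutamine synthetase but may barely drive a catabolic enzyme in reverse. Raising ammonium should push aspartase in the same direction as raising fumarate, so a route that needs two mutations here might need only one on richer plates. I cannot predict the threshold, which argues for a series.

I will plate each culture at 25, 75 and 150 mM ammonium sulphate, with the wild type on each to reveal any harm from the extra salt, then incubate, restreak and sequence as planned. The standard plates will probably be nearly or completely empty, and that alone would not show that the host lacks an accessible bypass. Stable colonies at higher ammonium would show that it has one, and tell us which host mutations to look for among library hits.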